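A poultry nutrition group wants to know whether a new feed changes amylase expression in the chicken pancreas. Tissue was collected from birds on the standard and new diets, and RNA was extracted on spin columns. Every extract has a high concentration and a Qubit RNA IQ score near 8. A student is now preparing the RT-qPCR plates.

Question 1. Most people would accept these scores and start reverse transcription. Why is that premature?

Answer. Pancreas is loaded with RNase, and IQ can rate heavily degraded, poorly amplifying RNA as acceptable. Unequal damage could then pass for a feed effect. Even isolated islets are vulnerable: those from newborn pigs should be presumed degraded on culture days 0 and 1, when an RNA integrity number (RIN) near 2 or 3 is typical.

Question 2. What should the student do first?

Answer. She should measure RIN by electrophoresis for every bird. Values from 7 upward are good, those from 5 to 7 call for care, and lower ones warrant exclusion or fresh tissue. Both diets need comparable values, because reference genes and amylase may decay at different rates.

Question 3. When could IQ alone be enough?

Answer. Its weakness rests on little evidence and needs checking in chicken pancreas. She should obtain IQ, RIN and reference-gene Ct from the same extracts, including severely damaged ones. IQ is sufficient only if it reliably flags those.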